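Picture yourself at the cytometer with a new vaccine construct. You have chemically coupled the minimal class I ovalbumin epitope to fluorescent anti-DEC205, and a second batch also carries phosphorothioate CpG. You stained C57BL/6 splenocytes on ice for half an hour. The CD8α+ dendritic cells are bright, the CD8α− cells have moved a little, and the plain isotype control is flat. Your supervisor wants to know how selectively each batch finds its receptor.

A quick report would credit all that staining to DEC205, or dismiss the smaller shift as Fc binding or aggregates. But this peptide can itself attach to dendritic cells, even on ice. It adds signal to both subsets, and blocking DEC205 leaves that signal behind. CpG supplies another attachment, which can make targeted and irrelevant antibodies look almost alike. Your plain isotype carries neither cargo, so it cannot warn you.

First, and most importantly, make isotype conjugates with similar cargo loading. Run them beside your constructs and cargo-free anti-DEC205 on both subsets.

Second, titrate everything from about 0.3 to 120 nM and work below saturation. Coupling can move the curve, so try 30 nM for the conjugates.

Third, compete each route in its own tube. Fifteen minutes before staining, add 100 µg/ml unlabelled anti-DEC205, 15 µM free unbiotinylated peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide. Include combinations, because one route can hide another.

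Fourth, take the median fluorescence of each subset and calculate the fraction blocked, (unblocked − blocked)/(unblocked − background). These fractions need not total one. If the peptide is binding, free peptide should remove most isotype-peptide staining but only some targeted staining.

Fifth, if you see that pattern, rebuild with a longer peptide or, better, genetically fused whole antigen. Check that receptor blockade now abolishes staining and that the matched isotype stays near background. Check again after attaching CpG, which can bring stray binding back.

Sixth, measure uptake and T-cell priming in mice against the matched isotype, since better binding does not guarantee better priming.

The evidence here is mostly qualitative and concerns one epitope in one mouse system, so measure your own shifts and test other peptides afresh. The peptide's binding partner is unknown. Surface MHC class I is plausible but untested.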